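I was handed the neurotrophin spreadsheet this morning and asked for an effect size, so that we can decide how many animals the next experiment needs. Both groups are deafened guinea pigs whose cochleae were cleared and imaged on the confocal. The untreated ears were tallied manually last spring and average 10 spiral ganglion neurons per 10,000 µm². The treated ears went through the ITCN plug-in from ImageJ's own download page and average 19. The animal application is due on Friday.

A quick calculation would credit the treatment with nearly doubling neuron density, and I would then request far too few animals. Much of that gap could come from the software. The ITCN on ImageJ's site reportedly has its detection threshold fixed at 0.0, where it registers roughly eight cells for every five a person would accept. Only our treated group got that boost.

I'll look at the dialog first, and if it offers no threshold, I'll assume 0.0. My provisional treated mean then becomes 0.63 × 19, or about 12. The manual mean stays at 10, so the difference shrinks from 9 to about 2.

That multiplier is too weakly established to support a sample size calculation. I need to rerun both groups in the UC Santa Barbara version at 0.1, with no 0.63 applied afterwards. I'll also get blind hand counts of some identical outlines from each turn and divide the manual total by the automated total to check agreement. The application will use the recounted means and variances and will name the version and threshold.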